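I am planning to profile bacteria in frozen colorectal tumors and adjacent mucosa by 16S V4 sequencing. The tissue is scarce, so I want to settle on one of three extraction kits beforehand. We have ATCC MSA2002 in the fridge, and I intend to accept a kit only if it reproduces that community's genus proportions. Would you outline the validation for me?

What stands out is that MSA2002 is your only reference. In V4 sequencing, at least one lot overproduces *Bacillus* reads across extraction methods and pipelines, topping 30% with some kits against a calculated 6% or so. Your rule could reject all three kits even if they work well on other material. I would proceed as follows.

1. Add a whole-cell mock from a different supplier. This matters most. ZymoBiomics is suitable, because methods that show the ATCC excess recover its genera within threefold, although Gram-positives generally run low.

2. Extract both mocks in duplicate with each kit. Include blanks, and keep library preparation and analysis identical.

3. Check your targets against the lot certificates. Multiply each strain's cell fraction by its 16S copy number, divide by the sum of those products, and total the shares by genus.

4. Compare observed with expected shares for each mock separately. Look for a severe distortion common to all three kits, and do not change bead beating just to remove it.

5. If *Bacillus* remains too high, run calibrated *Bacillus* and total 16S qPCR on the same extracts, with primers outside V4. A ratio near expectation points to library PCR or analysis, which you should fix before judging kits. A high ratio with every kit puts the excess in the extracted DNA, though it cannot separate the vial's contents from a shared extraction bias.

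6. Follow up any absent genus. Standard V4 primers amplify this mock's *Cutibacterium acnes* poorly, and a pipeline can lose it altogether, so the ATCC material can still reveal real gaps.

Neither mock is known to be the better guide to tumor tissue, so describe your choice as provisional. If neither shows a severe shared distortion, rank on both. If all three kits carry the large ATCC excess, report it and commit your tissue to the kit that does best on Zymo.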